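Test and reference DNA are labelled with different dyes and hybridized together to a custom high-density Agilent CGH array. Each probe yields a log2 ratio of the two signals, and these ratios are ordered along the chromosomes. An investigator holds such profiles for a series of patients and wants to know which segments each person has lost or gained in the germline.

The telling detail is that a non-mosaic variant is present in every cell, which fixes its height: log2(3/2) = +0.58 for a gain and log2(1/2) = −1 for a loss. Its length is often just two to five probes.

Averaging n probes reduces random noise by √n, so ADM-2 scores approximately |mean| × √n / noise. With noise at 0.15, an ideal three-probe gain scores 6.7, whereas a fifty-probe drift of 0.32 scores 15. Any threshold that rejects the drift also rejects the gain. Probe height can separate them.

It follows that calling should be lenient: threshold 6, Fuzzy Zero off, centralization and GC correction on, a two-probe minimum and an absolute mean exceeding 0.3. Accept an interval only when a third or more of its probes reach +0.5 or −0.8, requiring two when it has three. Have two readers examine whole profiles, and verify reportable calls independently.

The argument fails for tumours and mosaics. The exact cutoffs also rest on limited evidence, so try them on locally confirmed and refuted calls, especially small ones.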